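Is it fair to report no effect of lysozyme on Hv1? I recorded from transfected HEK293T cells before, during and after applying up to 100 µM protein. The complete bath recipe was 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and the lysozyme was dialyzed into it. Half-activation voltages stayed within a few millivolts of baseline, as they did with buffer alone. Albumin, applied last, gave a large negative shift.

Overlapping curves arise when a protein leaves gating alone, or when something has already shifted the channel so far that an activator can add nothing. The second case is a concern with external EGTA or EDTA, which can move Hv1 activation some 40 mV negative in these cells. Your bath contains neither, and the protein was dialyzed into that same solution. The albumin response confirms that the channels had room to move. The ordinary reading is therefore right.

Analyze the recordings as usual. Convert current to conductance with G = I/(V − Vrev), using the measured reversal potential, and fit a Boltzmann curve for each cell and condition. Subtract each cell's baseline midpoint from its midpoint in lysozyme. Report the mean difference and its confidence interval beside the buffer and albumin controls.

You can state that lysozyme caused no detectable shift in activation at concentrations up to 100 µM under these conditions. There is no response to explain, so you do not need zinc-site mutants or binding assays to support that statement.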